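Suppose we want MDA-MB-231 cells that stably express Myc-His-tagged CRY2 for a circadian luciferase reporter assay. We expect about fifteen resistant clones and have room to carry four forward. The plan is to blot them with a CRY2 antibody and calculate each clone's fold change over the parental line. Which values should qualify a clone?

The antibody sees two pools, so fold change = (tagged + endogenous)/parental. Requiring a value above one assumes that repression needs a larger sum. Yet with tagged CRY1, these cells can repress targets while that ratio is below one and CRY1 mRNA is over tenfold higher. CRY2 might behave similarly.

Set no cutoff yet. Find several independent clones showing the slower, tagged band, and compare their total CRY2 and target DBP mRNA with empty-vector clones. If only protein-rich clones repress DBP, rank by abundance. If others reproducibly do too, choose your four by repression.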